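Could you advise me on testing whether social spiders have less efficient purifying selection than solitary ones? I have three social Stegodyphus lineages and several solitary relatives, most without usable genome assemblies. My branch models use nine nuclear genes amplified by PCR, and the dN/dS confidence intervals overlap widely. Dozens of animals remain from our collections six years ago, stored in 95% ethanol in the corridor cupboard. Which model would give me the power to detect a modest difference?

Your power depends mainly on getting more genes, because nine contain too few substitutions for any model to resolve a small shift. The cupboard specimens may provide thousands through RNA sequencing. Usable RNA can survive years in 95% ethanol at room temperature, so try this before further PCR or shotgun sequencing of mostly noncoding DNA.

Keep vouchers, then blot one whole spider per species and pulverize it over liquid nitrogen. Extract with 900 µl of TRIzol and 8 µl of glycogen, scaling up for large females. Pick the best Bioanalyzer Pico size profiles, generate amplified low-input cDNA, and sequence Nextera XT libraries. Assemble with Trinity, collapse at 90% identity with CD-HIT, predict coding regions, and find single-copy orthologs with HaMStR.

Individual extractions are not guaranteed, so begin with a few, including the oldest. Look for total BUSCO recovery approaching 90%, and check how much is complete. Remove prey and microbial sequences, which could distort substitution rates. Then refit your branch models and bootstrap over genes to estimate the contrast between social and solitary lineages.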